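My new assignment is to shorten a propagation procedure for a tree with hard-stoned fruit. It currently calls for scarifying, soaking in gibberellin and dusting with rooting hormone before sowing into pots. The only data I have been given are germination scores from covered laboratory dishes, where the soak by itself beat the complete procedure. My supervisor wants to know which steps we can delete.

I cannot justify deleting any yet. Our pots get flushed and partly dry out, which covered dishes never do, and that change may overturn the ranking. Apparently useless or harmful steps could together produce the crop, while the soak alone yields little. Whether this tree behaves that way is unknown. I will pot up roughly 70 seeds each for the complete procedure, scarifying plus soaking, every step singly, and no treatment. After at least two months of routine watering, I will remove only what the live seedling counts show we can spare.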